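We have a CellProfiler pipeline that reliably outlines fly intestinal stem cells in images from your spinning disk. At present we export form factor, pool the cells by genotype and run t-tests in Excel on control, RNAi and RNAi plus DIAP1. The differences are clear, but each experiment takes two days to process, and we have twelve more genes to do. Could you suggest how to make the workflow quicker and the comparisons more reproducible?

I'd keep your segmentation and automate the steps around it.

1. Name files consistently and extract gene, genotype, experiment and gut with the Metadata module.
2. Export area too, freeze the pipeline and imaging settings, then run batches headless overnight, saving outlines for spot checks.
3. Replace Excel with one R script that reads the CSVs and plots median form factor per gut. Pooling cells overstates significance because cells within a gut aren't independent.
4. Aim for ten guts per genotype in each of three independent crosses. Fit genotype plus experiment, testing RNAi against control and rescue against RNAi with emmeans, then apply Holm correction across genes.
5. Also test rescue against DIAP1 alone, since DIAP1 can enlarge these cells and larger ones tend to be more convoluted. If form factor falls with area, add comparisons within a shared size range.

Try it on a finished experiment first, timing each step. If CellProfiler is the bottleneck, drop unused measurement modules or split the batches across a cluster.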